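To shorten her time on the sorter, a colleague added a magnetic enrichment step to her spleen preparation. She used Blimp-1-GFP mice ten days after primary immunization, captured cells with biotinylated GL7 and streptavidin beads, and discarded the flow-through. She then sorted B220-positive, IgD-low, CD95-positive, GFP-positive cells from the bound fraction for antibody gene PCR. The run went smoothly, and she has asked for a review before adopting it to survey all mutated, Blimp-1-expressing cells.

Most people would enrich on GL7 first, as she did, because it is a standard germinal center marker. Yet the column acts as a GL7 gate. Germinal center cells appear to lose this marker as Blimp-1 rises, so mutated cells at later stages are likely to wash through. Sequencing the bound cells cannot reveal their absence. Taking every GFP-positive cell without regard to GL7 would also fail, because dim cells lacking GL7 are mostly germline.

She should revise the procedure as follows.

1. Skip GL7 capture, and stain the suspension for B220, IgD, CD95, GL7 and CD138.
2. Select B220-positive, IgD-low, CD95-positive cells, with no light zone or dark zone restriction, and plot GL7 against GFP.
3. Define GFP background with wild-type germinal center cells. Divide the positive range, about 1.5 to 2 logs, into dim and bright, guided by the appearance of CD138 on bright cells.
4. Collect GL7-positive dim and bright cells and, most importantly, bright cells with low or absent GL7.
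5. Reject GL7-negative dim cells and conventional B220-intermediate, CD138-positive plasma cells. CD138 alone is no reason for rejection, as late germinal center cells carry it too.
6. Index-sort straight into PCR plates, since bright cells grow poorly on feeders. Refine the plasma cell border from recorded B220, CD95 and CD138 levels.
7. Sequence a few cells from each kept and rejected fraction. Include follicular B cells for background error and reporter-negative germinal center cells as the mutated reference.
8. Use in-frame sequences without premature stops, and assess bases with quality scores of at least 30. Mutation load is 100 times germline mismatches divided by bases assessed. Retain fractions in which most cells exceed background.

Her own check matters because the evidence is sparse, particularly for GL7-negative dim cells. She should repeat it for later or recall responses, when conventional plasma cells may be well mutated.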